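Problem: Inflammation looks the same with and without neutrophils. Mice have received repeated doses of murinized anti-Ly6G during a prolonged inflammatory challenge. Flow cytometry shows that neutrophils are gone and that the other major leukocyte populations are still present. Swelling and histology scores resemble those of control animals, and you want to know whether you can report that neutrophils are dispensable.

Possible cause: Murinized 1A8 can raise monocytes in blood and inflamed tissue even when neutrophil removal is complete. The extra cells could sustain the inflammation. Confirming that other populations survived will miss this, so test for gains too.

Remedy:

1. Pair every depleting antibody with an isotype-matched group given the same inflammatory challenge.
2. Collect blood before treatment, 24 hours after every dose and immediately before redosing. Harvest inflamed tissue at the endpoint.
3. Leave Ly6G out of the gating, since the treatment blocks its detection. Start from live CD45+ CD11b+ events. Take Ly6C-intermediate, Siglec-F-negative cells as neutrophils, requiring CD115 negativity in blood. Identify monocytes by CD115 in blood and high Ly6C in skin.
4. Obtain counts per microliter and per fixed amount of tissue. Divide depleted by control counts and attach confidence intervals. Avoid frequencies, because losing a fraction f of leukocytes multiplies all remaining shares by 1/(1−f).
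5. Accept the regimen if neutrophils remain depleted and monocytes show no material change in either compartment relative to control variability. A wide interval leaves this undecided.
6. If monocytes increase, rerun the experiment with another regimen, such as rat 1A8, and count both populations again. Rat antibody is less efficient, especially in C57BL/6 mice or over long courses, and does not guarantee stable monocytes. Should it fail, apply the same checks to genetic neutropenia.

Interpretation: An absent effect under both regimens argues against a neutrophil role only if both substantially lowered tissue neutrophils. A shared effect supports a role. An effect confined to rat antibody suggests monocyte compensation, while one confined to murinized antibody could reflect either deeper depletion or added monocytes.

Evidence for the rise is limited, and its influence on inflammation is unproven. Your own counts should decide whether a repeat is needed.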